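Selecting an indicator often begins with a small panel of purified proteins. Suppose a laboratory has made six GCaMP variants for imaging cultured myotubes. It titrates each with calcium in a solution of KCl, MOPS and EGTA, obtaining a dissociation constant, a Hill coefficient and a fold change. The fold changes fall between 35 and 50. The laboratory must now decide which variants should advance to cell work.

Most workers would adjust these values for resting calcium and advance the highest scorers. That adjustment misses the 0.5–1 mM free Mg²⁺ in cytosol. Millimolar magnesium can elevate calcium-free fluorescence severalfold while saturated fluorescence holds steady. Because a single mutation can greatly strengthen or weaken the effect, proteins that look alike in this solution may perform very differently in cells.

Retain all six and repeat the titrations with and without 1 mM free Mg²⁺, accounting for chelation and matching protein concentration and cytosolic pH. From the curves with magnesium, obtain R = Fsaturated/Fcalcium-free, Kd and the Hill coefficient n. Rank by R, and check the order between 0.5 and 2 mM magnesium. Only then adjust for resting calcium c, using θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

These predictions are best read as relative, and their support comes from a few related sensors. Check saturated brightness, then compare the finalists in myotubes using ionomycin and electrical stimulation.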